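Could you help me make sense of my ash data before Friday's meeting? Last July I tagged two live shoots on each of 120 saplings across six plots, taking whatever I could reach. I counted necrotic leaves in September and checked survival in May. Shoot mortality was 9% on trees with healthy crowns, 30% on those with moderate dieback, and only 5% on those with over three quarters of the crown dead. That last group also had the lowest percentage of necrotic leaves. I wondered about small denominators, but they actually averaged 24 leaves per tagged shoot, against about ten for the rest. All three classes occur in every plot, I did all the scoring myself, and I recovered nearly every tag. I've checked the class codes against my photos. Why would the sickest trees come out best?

My best bet is that you tagged basal sprouts or other vigorous regrowth on the sickest trees. When most of an ash crown is dead, these are often the only live shoots within reach, and 24 leaves against ten fits that well. Such shoots can show little leaf necrosis and survive to spring even on a very susceptible tree, so comparing them with ordinary branch tips makes the worst trees look healthy.

Why they fare better is uncertain, but there are three possibilities.

- New sprouts have had little time to accumulate infection, while tips on moderately affected trees can die from older lesions further down the branch.
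- Sprouts keep producing leaves through summer, so young, clean leaves may dilute the necrotic percentage.
- Thick, vigorous shoots may take longer to girdle, so some that were alive in May could already be infected.

Before Friday, use your photos or revisit about ten trees per class to see where the tagged shoots arise. Treat very vigorous shoots as a separate type, starting with a cutoff of more than 20 leaves and checking it by plotting necrosis and mortality against leaf count. Compare crown classes with and without them, and plot necrotic counts alongside percentages. Treat the tree as the replicate. If the worst class has no ordinary tips, you can't separate shoot type from crown class, so report it separately.

At the meeting, I'd say that mortality rose from 9% to 30% with moderate dieback, and that the 5% probably reflects regrowth and isn't evidence of recovery or resistance. Next July, tag ordinary branch tips in every class where you can, and record shoot type, height and starting leaf count, which will also help reveal early leaf fall.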